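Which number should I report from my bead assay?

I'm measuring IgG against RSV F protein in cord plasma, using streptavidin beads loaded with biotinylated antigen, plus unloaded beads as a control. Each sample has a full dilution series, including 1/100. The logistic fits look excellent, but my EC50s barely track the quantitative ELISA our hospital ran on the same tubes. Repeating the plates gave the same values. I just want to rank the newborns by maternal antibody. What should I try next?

Best answer: Plot your raw curves together and look at where they level off. Those levels can differ by orders of magnitude between plasmas. A curve topping out at 200 and one topping out at 20,000 can have identical EC50s, since each is judged against itself. Excellent fits won't rescue that. A reading on a sample's own plateau can still tell you about its antibody level.

If your heights differ, leave Top unshared and rescore the existing data. Take log(loaded-bead signal / unloaded-bead signal) at 1/100. Also subtract the unloaded signal and integrate over log dilution, with matching endpoints for all samples. Compare both scores with the ELISA using Spearman correlation and scatterplots. If they do equally well, one dilution is enough in future, with a positive pool titrated on each plate to monitor drift.

Should your brightest samples all bunch at one ceiling, dilute them more. Should every curve share a plateau, EC50 is reasonable and the disagreement lies elsewhere. This behavior hasn't been mapped across platforms, so do run the comparison, and treat the scores as semiquantitative.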